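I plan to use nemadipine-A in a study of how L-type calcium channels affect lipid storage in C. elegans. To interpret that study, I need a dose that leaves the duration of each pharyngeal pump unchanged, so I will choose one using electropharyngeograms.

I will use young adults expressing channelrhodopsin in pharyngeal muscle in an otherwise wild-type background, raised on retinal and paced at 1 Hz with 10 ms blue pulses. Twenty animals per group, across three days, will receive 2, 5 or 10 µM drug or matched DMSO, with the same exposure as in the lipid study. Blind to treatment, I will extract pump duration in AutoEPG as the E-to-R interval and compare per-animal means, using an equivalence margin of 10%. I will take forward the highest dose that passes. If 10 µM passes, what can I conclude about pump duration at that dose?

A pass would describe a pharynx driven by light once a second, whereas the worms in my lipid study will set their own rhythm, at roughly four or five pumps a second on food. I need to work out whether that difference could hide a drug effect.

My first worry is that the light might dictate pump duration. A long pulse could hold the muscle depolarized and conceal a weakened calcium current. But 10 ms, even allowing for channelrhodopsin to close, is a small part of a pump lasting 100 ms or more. Slow pacing also leaves room for a longer pump to show, so I am content to screen at 1 Hz. But does my interval reach the end of the pump? The large R spike marks repolarization of the corpus. The terminal bulb repolarizes afterwards, at the small r spike, and it also relies on L-type channels. The drug could delay that last event without moving R, and my equivalence test would still pass.

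A pass at 10 µM therefore shows only that corpus timing is within 10% of control under these conditions. Results on this drug's effect on duration are mixed across laboratories, so I need to check the rest of the pump in my own animals.

I will mark r by hand in the same traces, blind to treatment, and take forward the highest dose that also meets the margin for E-to-r. Where r is unclear I will record it as missing, and if that happens often or unevenly between groups, I will time the contractions by filming the grinder.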